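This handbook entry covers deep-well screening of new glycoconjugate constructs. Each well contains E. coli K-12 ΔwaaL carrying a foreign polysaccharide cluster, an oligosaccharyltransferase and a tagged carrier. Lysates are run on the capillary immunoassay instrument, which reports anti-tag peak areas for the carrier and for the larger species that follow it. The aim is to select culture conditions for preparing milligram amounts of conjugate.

Most people would begin with a grid of inducer concentrations and temperatures. However, every well shares one host, whose remaining O-antigen genes can suppress glycosylation although it makes no O-antigen itself.

1. Measure baseline conversion as G/(G+U), where G sums the glycoform peaks and U is the unmodified peak, both background-corrected and unsaturated. Verify the peaks with glycan antiserum and a transferase-free control. Keep the host if conversion is high, as it is in some systems.
2. If it is low, immunostain a ligase-positive strain carrying the cluster to confirm that glycan is made.
3. Before running the grid, try removing wbbH through wbbL by Lambda Red, then excise the marker. This can turn mostly bare carrier into mostly conjugate. Preserve wecA and any other gene your pathway borrows.
4. Compare parent and mutant with identical plasmids and induction. Evidence covers few systems and the mechanism is unknown, so a gain is not assured.
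5. Assay purified conjugate sugar per litre, because reduced carrier expression can inflate the fraction.
6. Screen in the better host, examining glycan supply and transferase expression if conversion stays poor.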